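A cleanup changes a sample's composition whenever some components survive it better than others.

In urine analysis, an extraction cartridge can return most compounds in full while losing certain acidic or phenolic ones almost entirely, possibly because it grips them too tightly. Good recovery of the others gives no warning.

Likewise, when bacteria make two kinds of protein-shelled enzyme compartment, the standard purification for one can miss the other, despite their similar sizes. Nobody knows why. In both cases, a clean product misrepresents the starting mixture.

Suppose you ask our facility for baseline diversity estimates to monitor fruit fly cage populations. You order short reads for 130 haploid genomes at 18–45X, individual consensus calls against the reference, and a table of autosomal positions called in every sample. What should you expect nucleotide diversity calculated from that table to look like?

That table is also a purified product, with the every-sample requirement as its cartridge and variable sites as the poorly recovered compounds. Expect diversity to read far too low, with most variation gone and the remainder biased toward the reference. Your cages could appear depleted from the outset. A weak relationship with depth would be no reassurance, since removing variation flattens that trend too.

We advise choosing genomes by depth and allowing missing calls. Request pairwise distances over all sites called in both members. Plot distance to the reference, and to a panel equally related to all cages, against depth. Use genomes above the point where the curves level off, often checked first around 25X, and compare the rest only with genomes of similar depth.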